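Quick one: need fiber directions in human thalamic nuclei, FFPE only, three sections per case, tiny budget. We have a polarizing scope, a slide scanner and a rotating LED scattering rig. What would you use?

Use the LED scattering rig, and scan before dewaxing. It works on routine FFPE sections, costs almost nothing per slide, and can separate the crossing fibers that are common in the thalamus. Paraffin processing extracts much of the lipid that makes myelin birefringent, so the polarizing scope will probably give a weak signal.

1. Cut at about 10 µm onto charged slides and dry below the wax's melting point. Wax probably adds refractive index contrast around fine fibers. Removing it leaves bundles measurable but can drop gray matter into the noise, and staining only partly restores it. The gain in thalamus is uncertain, so compare one section in wax and after staining. Existing stained slides will still give you the bundles. Keep thickness and preparation consistent across cases.
2. Make each section do two jobs. Once you have checked its map, dewax, stain and coverslip. Luxol fast blue with cresyl violet helps you outline nuclei on the very slide you measure. If the three are adjacent, use another for calbindin or parvalbumin where borders are unclear, and keep one spare. If they are from different levels, stain them alike.
3. Acquire 24 images at 15° steps, with light about 45° from vertical and pixels of a few microns. Block room light, hold exposure constant without clipping (waxed sections need much less), and correct each angle against a diffuser image.
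4. Extract directions with the free SLIX package. Each pair of opposite peaks indicates fibers running perpendicular to it, and two pairs indicate a crossing. Check your angle convention on an obvious bundle, such as a lengthwise stretch of internal capsule.
5. Digitize the same slides on the scanner, outline nuclei in QuPath, and register the outlines to the maps. Report orientation and spread per nucleus relative to the midline, treating 0° and 180° as identical.

The main limit is that you get directions within the section plane. Steeply inclined fibers give unreliable angles, so match the cutting plane across cases and don't read unassigned pixels as fiber loss.

If the rig disappoints, run structure tensor analysis on the scanned myelin stain with OrientationJ in Fiji. It works well where individual bundles are visible and makes a free cross-check, though it handles dense crossings less well.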